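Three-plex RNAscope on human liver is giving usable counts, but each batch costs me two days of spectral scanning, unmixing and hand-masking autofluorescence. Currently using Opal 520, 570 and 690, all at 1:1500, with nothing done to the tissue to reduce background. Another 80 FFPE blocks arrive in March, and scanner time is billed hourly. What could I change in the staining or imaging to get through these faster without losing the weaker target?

I'd move off Opal 520 and aim for ordinary filter-based scanning, since liver autofluorescence is worst in green. Use 570, 620 and 690 if your filters separate them, with the weak target in 690 and the most abundant in 570. If the scanner supports it, Polaris 780 is another good replacement for 520, though it needs the extra TSA-DIG step and must be developed last.

Try the weak target's Opal at 1:750 and 1:1000, checking that dapB stays clean. Brighter dots mean shorter exposures. If you have to keep 520, give it your strongest target.

Much of what you're masking is probably lipofuscin. Try TrueBlack after the last HRP blocker, at 1x in 70% ethanol for 30 seconds, then rinse in PBS and use an aqueous mountant. It can dim signal and add far-red background, so compare TrueBlack Plus too.

Another option is photobleaching for 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Do it after AMP3, then rinse thoroughly in water and wash buffer before the first HRP. Bleaching before hybridization probably degrades RNA, and bleaching last risks the dyes. Even this timing may cost some dots.

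Before March, test adjacent sections from three blocks, including your worst, untreated, quenched and bleached. Include single-dye controls for bleed-through, and adopt the fastest version that preserves your current weak-target counts.

You can also scan 10 to 20 systematically sampled fields rather than whole sections, and use the vacant green channel to mask autofluorescence automatically. If some blocks still need unmixing, batch just those with a saved spectral library.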